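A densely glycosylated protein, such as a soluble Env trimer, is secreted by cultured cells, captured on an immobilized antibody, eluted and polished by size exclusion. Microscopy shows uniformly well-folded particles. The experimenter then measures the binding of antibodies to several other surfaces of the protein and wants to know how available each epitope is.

Let glycoform i have abundance f(i), column recovery r(i), and test-antibody binding b(i). The eluate's mean binding is Σf(i)r(i)b(i) / Σf(i)r(i). This departs from the harvest's mean whenever recovery and binding covary. Neither overlapping epitopes nor misfolding is required, because each retained molecule brings all its glycans along. Thus, apex capture with PGT145 can lower CD4-site and V3-glycan binding. The shift disappears as recovery becomes complete.

Since the covariance is unknown, divide one harvest between your column and a less selective one, polish identically, and compare every epitope cluster at equal antigen loading.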